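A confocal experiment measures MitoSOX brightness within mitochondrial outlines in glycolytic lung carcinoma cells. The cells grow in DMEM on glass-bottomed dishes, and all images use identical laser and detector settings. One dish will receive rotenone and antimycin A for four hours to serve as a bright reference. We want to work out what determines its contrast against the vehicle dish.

Brightness reflects oxidized dye. In a simplified model, superoxide forms at rate P and is cleared with rate constant k, so its steady level is P/k. With background B and a factor c for dye loading and detection, fluorescence is

F = B + cP/k.

The inhibitors are meant to raise P. However, glycolytic cells can still obtain ATP and NADPH from glucose, sustaining their defenses. If P/k stays small, F remains near baseline, and extra inhibitor adds little once respiration is blocked. Withdrawing glucose alone may weaken defenses while leaving P low. Doing both should multiply the effects and give a large increase.

The reference dish therefore needs inhibitors without glucose:

1. Wash it twice with warm PBS.
2. Apply 0.5 µM rotenone and 100 µM antimycin A for four hours in glucose-free DMEM, retaining glutamine and cystine and using dialyzed serum.
3. Load 5 µM MitoSOX for 30 minutes in glucose-free buffer, wash, and image viable cells.

This mechanism is unproven, and laboratories report differing outcomes. Test the prediction with four dishes: vehicle, inhibitors, withdrawal, and both treatments.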